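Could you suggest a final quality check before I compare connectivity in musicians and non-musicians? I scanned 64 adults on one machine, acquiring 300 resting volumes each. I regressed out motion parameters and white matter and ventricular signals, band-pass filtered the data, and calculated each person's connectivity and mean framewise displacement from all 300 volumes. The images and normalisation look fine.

Use the usual check against mean displacement. That check can mislead after scrubbing, because the average omits the worst frames and hides how much data each person lost. Your participants all contribute 300 volumes, so there is no data loss to test.

Correlate each connection with mean displacement across participants, then permute displacement repeatedly to build a null distribution. If the observed and null densities share more than the conventional 95% of their area, proceed with your comparison. Otherwise, revisit denoising and inspect the participants who moved most.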